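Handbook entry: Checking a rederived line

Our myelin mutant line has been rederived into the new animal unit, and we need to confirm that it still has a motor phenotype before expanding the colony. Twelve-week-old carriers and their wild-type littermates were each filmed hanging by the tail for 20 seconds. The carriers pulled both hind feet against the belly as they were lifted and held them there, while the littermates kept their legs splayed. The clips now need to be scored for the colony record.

1. Check when the legs close, because this decides whether a brief clip is enough. Mildly neuropathic mice can stay spread for a minute or two before narrowing, so normal-looking carriers would need six continuous minutes of filming, with hindlimb angles measured at 1–2 and 4–5 minutes. These carriers closed on lifting, so proceed with ordinary scoring.
2. Have someone who does not know the genotypes score coded clips for clasping, because expectations can sway judgments of posture.
3. Compare the proportion of carriers and littermates that clasp, counting each mouse once. The littermates show whether handling or background strain alone produces the posture.
4. Enter the result as "immediate, sustained clasping during a 20-second suspension". The timing tells later users that the impairment appears severe.
5. Do not suspend the animals for longer. It would add stress to detect something you have already seen.
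6. If the record is to say "neuropathy", support it with rotarod testing and nerve conduction, since other neurological defects also cause clasping.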